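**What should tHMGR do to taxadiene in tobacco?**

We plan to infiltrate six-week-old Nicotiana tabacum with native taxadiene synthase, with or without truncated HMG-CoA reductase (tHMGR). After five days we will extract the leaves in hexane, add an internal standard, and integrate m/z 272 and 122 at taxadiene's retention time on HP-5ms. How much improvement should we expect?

**Best answer**

You are naming a peak by its position in a crude mixture, while your treatment changes what else that mixture contains. Anything that travels alongside the target and gives the same signal gets credited to it. Drug researchers meet this when a fatty-acid-linked oligonucleotide in plasma elutes at albumin's size. Albumin looks like the carrier, yet the peak can persist without it, possibly because a similarly sized protein binds the drug.

Your tHMGR feeds the plant's own terpenoid metabolism, so the peak might grow without any extra taxadiene, and you would adopt a useless booster.

In N. benthamiana, HMGR and especially tHMGR raise a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. It can mimic a severalfold gain. In your species this is only a suspicion, so test it. Run empty vector, synthase alone, tHMGR alone and both together, scanning m/z 30–300. Look for the other compound's extra ions, 218, 203, 175 and 147, in the tHMGR-only leaves and on your peak's leading edge. If it is there, adjust the oven programme until the two separate, and integrate only taxadiene.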